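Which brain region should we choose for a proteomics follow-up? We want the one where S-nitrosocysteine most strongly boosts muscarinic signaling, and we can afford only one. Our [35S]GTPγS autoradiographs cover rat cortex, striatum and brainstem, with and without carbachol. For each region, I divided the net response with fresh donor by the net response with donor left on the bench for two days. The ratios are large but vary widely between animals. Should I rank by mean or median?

Your denominator comes from sections exposed to two-day-old donor, and that may be an inhibitory treatment. After standing in light and air, S-nitrosocysteine can push receptor-stimulated binding close to zero. Dividing by such values gives large, unstable ratios, so either ranking could simply pick the most suppressed region.

Obtain untreated and pH-matched vehicle sections alongside fresh and aged donor in the same run. For each region, calculate 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal). Rank regions on the fresh-donor values, with their uncertainty.

Evidence for inhibition by old stock is only qualitative, so examine yours separately at several receptors. Include adenosine A1, which changes little with fresh donor. Losing every response points to nonspecific interference and rules the stock out as a reference.

Before paying for proteomics, confirm that enhancement in your leading region disappears with 1 mM dithiothreitol during labeling. It should also appear with fresh S-nitrosoglutathione, but not with nitroprusside or 8-bromo-cGMP. That pattern supports looking for S-nitrosylation, while leaving S-thiolation as an alternative.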